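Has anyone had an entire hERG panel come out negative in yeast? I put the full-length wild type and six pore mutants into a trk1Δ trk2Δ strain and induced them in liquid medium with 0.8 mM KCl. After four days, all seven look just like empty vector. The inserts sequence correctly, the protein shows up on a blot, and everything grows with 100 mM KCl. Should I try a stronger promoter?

Raise the KCl before touching the promoter. hERG is a poor uptake route and rescues at around 5–10 mM, so at 0.8 mM working and dead channels look identical. Run wild type and empty vector side by side from 0 to 100 mM in your own medium, including 5, 7.5, 10, 15 and 20 mM. Test your mutants just below the point where the vector takes off, choosing the level where wild type leads most consistently. Experience varies among labs, so check that separation yourself before calling any mutant inactive.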